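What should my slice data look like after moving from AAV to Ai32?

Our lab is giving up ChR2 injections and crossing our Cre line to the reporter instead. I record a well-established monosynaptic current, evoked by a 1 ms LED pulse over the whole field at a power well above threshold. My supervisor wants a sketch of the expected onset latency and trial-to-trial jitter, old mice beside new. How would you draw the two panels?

Best answer: Draw the Ai32 points higher in the latency panel. In the jitter panel, draw both groups low and overlapping.

Many people would raise both, reasoning that less opsin means slower and therefore sloppier activation. Think of a clock that is always two minutes behind, though. It is late without being erratic. A bright pulse probably brings weakly expressing axons to threshold later but dependably, and summing many axons smooths what variation is left. The remaining jitter mostly belongs to the pathway, which you have not changed.

To test your sketch, keep light and bath temperature the same, and time the current's onset from the start of the pulse in every sweep. Get a mean and a standard deviation for each cell, then compare groups on each with a Mann–Whitney test and a confidence interval. Let a few pilot cells tell you how big the shift is.

This has not been checked in many pathways, and it may fail with sparse inputs or barely sufficient light. If you see scatter or failures, vary the power first.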